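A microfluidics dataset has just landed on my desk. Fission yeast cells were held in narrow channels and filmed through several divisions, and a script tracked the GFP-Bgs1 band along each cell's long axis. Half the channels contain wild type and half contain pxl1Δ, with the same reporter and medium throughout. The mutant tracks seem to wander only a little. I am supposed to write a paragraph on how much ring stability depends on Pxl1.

The protein being tracked worries me. GFP-Bgs1 partly suppresses ring sliding in pxl1Δ, and reportedly helps an rng2 mutant as well. The reporter may be steadying the very movement I am measuring. Wild-type rings hardly move to begin with, so matching the reporter does not cancel this, and neither would better tracking.

I need another run with untagged Bgs1 and a different ring marker, imaged about every three minutes from spindle appearance. Ags1-GFP follows sliding rings, though I must check that strain against unmarked pxl1Δ. Cdc15-GFP is out because the combination is lethal.

I will also stain both genotypes, with and without GFP-Bgs1, using Calcofluor White. With L as length and d as the septum's distance from the closest tip, I will count cells where 100 × (L/2 − d)/L exceeds 10. The untagged gap gives my main effect, and the tagged gap minus that gives the bias. I want replicates and a confidence interval, since our fusion may differ from the one construct known to suppress.

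For now I will write, "Pxl1 contributes to ring stability, and these measurements in GFP-Bgs1 cells probably underestimate its contribution."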